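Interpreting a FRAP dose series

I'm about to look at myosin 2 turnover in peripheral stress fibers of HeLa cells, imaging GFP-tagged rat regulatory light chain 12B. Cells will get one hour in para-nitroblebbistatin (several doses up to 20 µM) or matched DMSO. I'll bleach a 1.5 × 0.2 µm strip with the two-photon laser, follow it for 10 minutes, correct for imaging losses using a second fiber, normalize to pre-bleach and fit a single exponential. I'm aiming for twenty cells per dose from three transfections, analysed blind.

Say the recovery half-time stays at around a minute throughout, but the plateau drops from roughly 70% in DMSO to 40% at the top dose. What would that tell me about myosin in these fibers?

Recovery measures replacement of bleached light chain in the strip, mostly taken to represent myosin exchange. The half-time describes only molecules that exchange, while the plateau gives their share, provided the post-bleach level is set to zero.

Drug fluorescence or phototoxicity could distort this, but para-nitroblebbistatin is photostable and essentially nonfluorescent, so neither is likely to explain thirty percentage points.

Movement matters more. Sliding at roughly 0.1 µm per minute would carry unbleached material across this strip within minutes, and inhibition would suppress that apparent recovery. However, removing a large transport component would probably also change the curve's shape and half-time. A kymograph tracking the bleached mark would check this.

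The plateau is also a proportion. The inhibitor favours weak actin binding and can release myosin from fibers. Starting with 70 exchanging and 30 stable units, losing 50 exchanging units gives a 40% plateau without immobilising anything. Normalisation would hide that halving of brightness.

The likeliest reading is that the share of fiber myosin not exchanging within ten minutes rises from about 30% to 60%, while the remainder turns over at its usual rate. This does not establish tighter actin binding. Comparing background-subtracted fiber intensity before and after treatment would distinguish growth of the stable pool from loss of the mobile one.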